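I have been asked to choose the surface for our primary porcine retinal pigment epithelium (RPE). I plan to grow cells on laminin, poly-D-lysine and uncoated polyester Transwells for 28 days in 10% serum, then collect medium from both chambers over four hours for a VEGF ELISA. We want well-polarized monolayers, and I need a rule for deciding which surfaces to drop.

Ordinarily I would rank by basal:apical VEGF, but that could discard polarized cultures. Under these conditions, laminin reads roughly flat and poly-D-lysine reads reversed, although both keep bestrophin-1 (BEST1) basolateral, so uncoated inserts can look best.

Before dropping anything, I will stain cryosections for BEST1 and divide basolateral intensity per area by apical intensity per area, looking for values above one. I will weigh resistance and morphology too. My default will be laminin, with serum lowered from 10% to 5% after three days and BEST1 checked there, since its localization in 5% is unproven.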